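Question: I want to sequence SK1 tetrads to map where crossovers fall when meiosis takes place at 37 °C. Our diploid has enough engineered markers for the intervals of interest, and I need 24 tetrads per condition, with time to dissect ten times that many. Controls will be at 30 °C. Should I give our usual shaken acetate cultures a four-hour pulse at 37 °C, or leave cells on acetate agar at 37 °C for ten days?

Best answer: The obvious fear is that dead spores will leave you short of complete sets, but your spare dissection capacity gives a generous margin.

The more important point is that one option shortens the very treatment you want to study. Such compromises look necessary when the full treatment seems beyond what an organism can manage. Yet an apparent limit may hold only for the customary way of culturing it.

Here the customary way is shaken acetate, in which SK1 hardly sporulates at a steady 37 °C. A pulse might get you tetrads, but many could have recombined during the cooler hours. Any effect of sustained heat could be diluted, and you might wrongly report that crossovers stay put.

You needn't accept that, because the hottest temperature at which SK1 sporulates well depends on the method. On agar at 37 °C, expect about 90% sporulation, including asci with only one or two spores. Why the plate procedure works is unknown, so follow all of it. Grow three colonies overnight, each in 5 mL YPD at 30 °C, with no acetate pregrowth. Resuspend each pellet in 450 µL water and spread 150 µL on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Plate the controls too, wait the full ten days, and pick four-spored asci.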